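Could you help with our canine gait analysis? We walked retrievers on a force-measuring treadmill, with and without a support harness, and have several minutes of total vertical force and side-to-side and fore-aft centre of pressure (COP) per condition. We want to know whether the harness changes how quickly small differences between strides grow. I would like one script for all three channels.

Have the script find each channel's fitting interval from its divergence curve. In walking humans, the rapid rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side COP and longer for fore-aft COP. Waveform period does not predict this, and a shared one-stride fit would include one channel's plateau while cutting another's rise short. Those timings may not hold in dogs, so inspect your own curves.

1. Take equal numbers of unfiltered strides, say 150, and spline-resample to 200 points per stride.
2. Embed each channel, choosing delay by the first mutual information minimum and dimension by false nearest neighbours.
3. Match every point to its nearest neighbour in another cycle. Plot their mean natural log separation, y(t), until it flattens.
4. Calculate R = max(y) − y(0). Fit a line between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Its slope is the exponent per stride.

Overlay the fits, vary the thresholds and curve length, and test speed as a covariate. If a slow climb supplies most of R, this rule is unsuitable.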